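A number learned from one kind of material carries that material's properties with it, and makes the next kind seem more similar than it is.

In the AMOEBA simulation model, a term describing the charge around hydroxyl groups is customarily reduced by a factor fitted to small alcohols. Glucose given this treatment bonds too weakly to water, judging by the usual, though uncertain, experimental reference.

Gene editors expect repair templates to work poorly when they match DNA far from the cut. In the parasite Plasmodium knowlesi, that experience badly underestimates the edited share of survivors, probably because cut cells must use the template or die. Both expectations depend on a property that has changed.

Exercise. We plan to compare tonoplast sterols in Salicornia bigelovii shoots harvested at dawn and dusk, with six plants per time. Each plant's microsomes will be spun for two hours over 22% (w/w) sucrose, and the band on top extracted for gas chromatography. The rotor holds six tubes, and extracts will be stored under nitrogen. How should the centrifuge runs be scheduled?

Solution. Any timetable relies on the collection boundary, which was chosen for other species and assumes that this one resembles them. Like the alcohol factor or the editor's distance rule, 22% sucrose records past experience: familiar tonoplast floats on a solution of 1.09 g/mL.

The comparison cannot tell us where Salicornia differs. Marker profiles, however, put its shoot tonoplast at an estimated 1.11–1.13 g/mL, or 26–31% sucrose. Most would sink, and twelve carefully scheduled samples would give the sterols of whatever stayed behind.

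Tonoplast is not always the lightest membrane, so book a calibration night first. Spin spare microsomes on a continuous 20–45% gradient at 100,000 × g for about 14 hours at 4°C. Allow time to read twelve fractions by refractometry and blot them for tonoplast V-ATPase, plasma membrane H⁺-ATPase and thylakoid PsbA. Then schedule two runs, each with three dawn and three dusk samples, collecting between steps just lighter and just denser than the measured tonoplast peak.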